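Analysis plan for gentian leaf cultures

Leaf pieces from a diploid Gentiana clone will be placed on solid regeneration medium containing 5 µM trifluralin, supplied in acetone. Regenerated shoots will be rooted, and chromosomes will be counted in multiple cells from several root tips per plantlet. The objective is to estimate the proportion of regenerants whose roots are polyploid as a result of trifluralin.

Every plantlet here will have passed through in vitro regeneration, during which Gentiana is known to produce spontaneous polyploids. The raw proportion may therefore overstate the effect of trifluralin, however accurately chromosomes are counted. As no general background rate is established, we will measure it in this clone.

Leaf pieces will be randomized to treated plates or to plates containing the same amount of acetone without drug. Both arms will have several plates and share transfer dates and rooting conditions. We will plate enough for about 60 control explants to yield plantlets, and score one plantlet per responding explant in each arm.

The primary estimate will be the tetraploid proportion in the treated arm minus that in the control arm, with a 95% confidence interval that allows for grouping by plate. Mixoploids will be analysed separately in the same way. Polyploid controls will not be taken as evidence for any particular origin.

An interval spanning zero will be reported as leaving the drug's contribution unresolved. If it lies wholly above zero, we will attribute the excess to trifluralin.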